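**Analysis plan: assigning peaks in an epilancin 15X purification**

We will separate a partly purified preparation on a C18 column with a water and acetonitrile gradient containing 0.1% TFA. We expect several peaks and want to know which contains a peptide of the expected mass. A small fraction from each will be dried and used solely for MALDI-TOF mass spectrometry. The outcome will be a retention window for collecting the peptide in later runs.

**Choice of preparation.** The dried fractions will be dissolved directly in water. When a TFA-purified epilancin is headed for an MIC assay, this simple preparation makes it look much less potent, and it should first be lyophilized at least three times from 2 mM HCl. These fractions will supply only a mass. TFA is a routine component of MALDI sample preparation, and the peptide is detected as the same protonated ion whichever salt is spotted. Exchange would cost four to five days and some material without changing the assignment.

**Procedure.**

1. We will record the retention window of each fraction, add enough water for it to freeze well, and lyophilize it.
2. Each residue will be dissolved in a small volume of water.
3. We will mix 1 µL of sample with 1 µL of α-cyano-4-hydroxycinnamic acid matrix solution, spot the mixture in duplicate and let it dry. A spot containing only matrix will serve as the blank.
4. The instrument will be calibrated with peptide standards that bracket the expected mass, and spectra will be collected in positive-ion reflector mode.
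5. We will compare the observed monoisotopic signal with the value calculated for the singly protonated, fully modified peptide, using a tolerance fixed beforehand from the instrument's specification.
6. Sodium and potassium adducts will be annotated, and other substantial signals will be listed for each fraction.

**Decision rule.** A fraction will count as matching epilancin 15X when both spots show the expected ion within tolerance and the blank does not. The report will state the mass agreement and make no claim about antibacterial activity. We will adopt the retention window of the matching fraction for later collections, using the spectra from these water-dissolved samples as the basis.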